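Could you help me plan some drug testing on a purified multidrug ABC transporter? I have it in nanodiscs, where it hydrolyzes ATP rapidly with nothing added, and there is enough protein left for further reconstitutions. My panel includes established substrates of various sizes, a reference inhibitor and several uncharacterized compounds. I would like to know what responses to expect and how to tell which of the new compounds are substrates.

Expect genuine substrates on both sides of your baseline. Sorting increases as substrates and decreases as inhibitors can fail because the membrane system helps determine the direction.

If a fraction f of the protein carries drug, the rate is roughly (1 − f) × v_empty + f × v_loaded. Speeding up the empty cycle can thus turn a stimulator into an apparent inhibitor. With ABCG2, topotecan raises activity in liposomes and reduces it in nanodiscs, probably because the protein closes slowly around it. Estrone-3-sulfate, which is smaller, raises activity in both, so a high baseline need not be the maximum.

I would proceed in this order.

1. Make predictions only from the same compound in the same membrane system. Where you have only liposome information, leave the disc direction open.
2. Assay vehicle, each test compound, a known stimulator and your inhibitor on a single preparation. Try 50 µM substrate with 2 mM ATP and 10 mM MgCl₂ at 37 °C.
3. Titrate each compound to establish the size of its effect, keeping those that lower the rate in the running.
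4. Assemble new discs and verify each direction.
5. Repeat the panel in proteoliposomes, matching lipids where you can, since they may matter as well as the scaffold. Tabulate absolute rates beside fold changes. A depressed disc rate may still exceed a stimulated liposome rate.
6. Classify compounds by their own ATP-dependent transport into vesicles. Blocking a labeled substrate is insufficient, because inhibitors do that too. Avoid converting hydrolysis into flux, as ABCG2 can spend around twenty ATP per molecule moved.

Evidence for the reversal is narrow, and bulk is not a validated predictor, so let steps 4 and 5 decide whether it applies to your protein. Also, a loosely coupled transporter such as ABCB1 can keep hydrolyzing with an inhibitor bound, so continued activity does not establish transport either.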